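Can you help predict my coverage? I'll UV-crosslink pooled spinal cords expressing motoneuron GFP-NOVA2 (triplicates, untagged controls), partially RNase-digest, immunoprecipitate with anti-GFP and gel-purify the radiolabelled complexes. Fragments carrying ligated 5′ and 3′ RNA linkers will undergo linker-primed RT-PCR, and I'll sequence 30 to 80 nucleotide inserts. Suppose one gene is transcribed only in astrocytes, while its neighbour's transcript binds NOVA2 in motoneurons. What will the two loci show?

The astrocyte-only gene should be essentially empty, with at most scattered reads like those in the untagged controls. Its neighbour should show distinct peaks on the sense strand that recur across your triplicates and are absent or much weaker in the controls.

The cell specificity comes from the tag. Although you lyse whole cords, only motoneurons contain GFP-NOVA2, and UV joins it covalently only to RNA that it is touching at the time of irradiation. Astrocyte RNA could meet the tagged protein after lysis, but it would have to stay attached throughout purification to produce a real peak. By then the crosslinking is over, so stringent washes and the denaturing gel will remove nearly all of it. The closeness of the two genes has no bearing on recovery, because you are selecting fragments of separate RNA molecules.

At the bound gene, partial RNase digestion trims the transcript to pieces around each crosslink, so expect clusters roughly 50 to 150 nucleotides wide, with little coverage between them. They will typically lie over YCAY-rich sequences, in introns if NOVA2 binds the pre-mRNA, or often in the 3′ UTR if it binds the mature message. Since your PCR requires both linkers, you will sequence cDNAs that read through the crosslink, and the reads will span the binding sites. Peak height will reflect transcript abundance and crosslinking efficiency as well as occupancy.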